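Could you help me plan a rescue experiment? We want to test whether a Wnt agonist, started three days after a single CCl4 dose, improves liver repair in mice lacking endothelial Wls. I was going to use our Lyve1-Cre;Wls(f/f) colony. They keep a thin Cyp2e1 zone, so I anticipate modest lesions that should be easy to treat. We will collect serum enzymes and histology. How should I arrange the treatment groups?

First make sure there is a lesion to treat. Your mutants may have no detectable injury despite that Cyp2e1 zone, so an agonist could shift their markers without repairing anything.

Change to Cdh5-CreERT2;Wls(f/f), giving CCl4 before three daily tamoxifen doses. Establish that day 2 ALT/AST and necrosis in companion animals match Cre-only controls. Then randomize to agonist or vehicle, balancing ALT, and keep parallel groups without CCl4.

If you substitute another zonation mutant, measure its initial damage too. Injury may be reduced or unchanged, and staining won't tell you which.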